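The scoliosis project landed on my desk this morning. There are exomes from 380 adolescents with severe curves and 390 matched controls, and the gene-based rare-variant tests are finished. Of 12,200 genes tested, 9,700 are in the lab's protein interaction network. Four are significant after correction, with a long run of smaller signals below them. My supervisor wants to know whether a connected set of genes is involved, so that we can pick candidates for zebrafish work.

An underpowered rare-variant test puts many causal genes near the top of its ranking even when it cannot declare them significant. That is what I can exploit. HotNet2 will pick out connected genes from those I give heat, but it will hardly ever bring in a cold one. Choosing the input is therefore my main decision.

First I'll order all 12,200 p-values, lowest first, and compute 12,200 × p(j)/j at every rank j. A gene's q-value is the smallest such number at its own rank or any later one. Then I'll restrict to the 9,700 network genes and count those with q < 0.5. If there are at least 20, that is my list. More likely there will be fewer, and I'll take the 20 network genes with the smallest p-values, however unimpressive the last ones look. Each receives −log p as heat, and the remainder receive zero.

Why not stay with our four hits? The software may refuse so short a list, and at best I'd be repeating the single-gene analysis. A round 50 or 100 is tempting, but enough null genes would link up that most of our zebrafish candidates could be wrong. A local FDR inflection is too unstable to settle the matter.

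The run will give results at four edge thresholds, δ. With no established basis for preferring one, I'll show them all and highlight the genes that keep appearing. Subnetwork significance doesn't vouch for individual members, so I'll review carriers and call quality gene by gene. Any of our four hits left unconnected still gets reported separately.

I should tell my supervisor that this rule rests on simulations with tightly connected causal genes, and that 20 isn't a proven optimum. If scoliosis is highly polygenic, it may need a longer list, and scattered genes would yield little. As a check, I'll permute patient and control labels and redo the testing, selection and diffusion.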